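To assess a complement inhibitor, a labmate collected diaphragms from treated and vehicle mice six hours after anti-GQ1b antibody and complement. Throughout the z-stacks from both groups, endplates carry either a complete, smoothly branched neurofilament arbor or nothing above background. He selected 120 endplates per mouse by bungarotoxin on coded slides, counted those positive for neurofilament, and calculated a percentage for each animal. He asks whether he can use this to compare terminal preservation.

Yes, his count is suitable. Counting positive endplates misleads when injured neurofilament lingers as disconnected, stainable pieces, as it can in the first hours after anti-GM1 and complement. Damaged terminals are then recorded as preserved. In his stacks, however, the arbors in both groups are either whole or gone. Injury has cleared the stain, so a positive endplate does represent a terminal with an intact cytoskeleton, and further grading would return the same numbers.

He should proceed with 100 × positive endplates / endplates examined and compare treated with vehicle mice, using each animal as one replicate. The plot should show the individual values, together with the group difference and its confidence interval. His sampling is sound, because choosing by bungarotoxin keeps bare endplates in the denominator, and coding the slides guards against biased calls.

As usual, he should confirm similar antibody deposition in the two groups before crediting any difference to the inhibitor. His conclusion will apply to preservation at six hours, and the slides do not need rescoring.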